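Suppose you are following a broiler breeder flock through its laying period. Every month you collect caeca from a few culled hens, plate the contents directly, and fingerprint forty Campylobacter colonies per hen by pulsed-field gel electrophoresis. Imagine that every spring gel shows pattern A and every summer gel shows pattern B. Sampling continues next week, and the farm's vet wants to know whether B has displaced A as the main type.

You can't tell her yet. Your gels show which types you picked, and both could have been plentiful all along. Even without enrichment, a co-dominant type can grow on the plate and never reach your loop. The type filling every lane might account for just a fifth of the reads from the caecum itself. Perhaps some types spread while others form tidy colonies, although that is unproven. Eighty picks would have the same problem.

What matters most is changing what you sample. Next week, mix each hen's contents, freeze some and plate some. Take your isolates, then scrape up the entire plate, including the confluent growth. You will sequence both that sweep and the frozen material.

Extract DNA from each, using bead beating for the gut contents, and dilute tenfold to begin with to ease inhibition. Amplify the porA short variable region in triplicate with a proofreading enzyme, adding blanks and ideally a known mixture, and sequence deeply. Sequence porA from A and B too. Different strains can share an allele, and if these do, this marker won't separate them.

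Next, resolve exact variants, letting lengths differ. Throw out chimeras, anything with a stop codon and anything with ten or fewer reads overall. Be wary of the rare variants left, which may be errors or barcode cross-talk. Check that rarefaction curves flatten, and subsample to a common depth.

Now compare sweep and sample. For each type, take the smaller of its two proportions, add these up and subtract from one. That is Bray–Curtis dissimilarity. Expect it usually to be modest but sometimes large, so read abundance from the sample and culturability from the sweep.

Finally, test your picks, because the evidence here comes from few flocks and one medium. Fair picking misses a type at frequency p with probability (1 − p)^n. For a quarter of the population and forty picks, that is about one in 100,000, so such a miss signals systematic disagreement. PCR can be biased too, so don't use it to "correct" your old gels.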